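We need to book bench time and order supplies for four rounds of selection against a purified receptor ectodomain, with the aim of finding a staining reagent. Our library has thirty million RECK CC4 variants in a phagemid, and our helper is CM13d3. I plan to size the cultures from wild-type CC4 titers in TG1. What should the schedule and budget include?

Budget for a plasmid preparation and an electroporation in every round. Superinfecting TG1 with CM13d3 leaves CC4 libraries several logs short of wild-type titers, so your culture estimates would be far too small. Electroporating into DH5alpha that already contains the helper restores about 10^10 to 10^11 colony-forming units per mL, making 1.5 mL enough to pan. Allow for ninety million transformants initially, and for titering each library batch. Reserve TG1 for cloning, titering and recovering selected phagemids, and prepare four rounds' worth of electrocompetent, helper-carrying DH5alpha before you begin.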